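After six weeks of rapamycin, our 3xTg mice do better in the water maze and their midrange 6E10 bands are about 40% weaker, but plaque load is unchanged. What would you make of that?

It's a plausible result, since memory can improve without plaque loss and established plaques turn over slowly. I wouldn't yet attribute the benefit to fewer oligomers, though, because midrange 6E10 bands aren't necessarily Aβ. I'd consider these explanations:

1. There is less APP or fewer APP fragments. 6E10 detects both, and rapamycin can alter their synthesis and clearance. Blot for full-length APP, sAPPα and C-terminal fragments, and see whether an ectodomain antibody recognizes your bands.

2. There is less endogenous IgG. Rapamycin is immunosuppressive, and anti-mouse secondaries detect IgG at 25 and 50 kDa. Run a secondary-only blot, and if it's positive, repeat with directly labeled 6E10.

3. Soluble Aβ really has fallen, perhaps through increased autophagy. Measure soluble and insoluble Aβ40 and Aβ42 by ELISA, and check whether the bands come down with an Aβ end-specific antibody or dissociate in HFIP.

I'd do the secondary-only and APP blots first, normalizing to total protein, with phospho-S6 to confirm the drug acted in brain.

The maze improvement could be independent of all three. Rapamycin can reduce tau pathology in 3xTg mice, so measure phospho-tau and total tau too. Less tau might also weaken a band near 55 kDa, where 6E10 may cross-react with human tau. That link is unconfirmed, so before counting such a band as Aβ, check whether it appears in a tau-only transgenic or disappears with tau immunodepletion.

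Check swim speed, visible-platform performance and probe-trial results, and include treated non-transgenics next time to detect a general cognitive benefit. For now, report improved performance with reduced 6E10-reactive bands and unchanged plaque load.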